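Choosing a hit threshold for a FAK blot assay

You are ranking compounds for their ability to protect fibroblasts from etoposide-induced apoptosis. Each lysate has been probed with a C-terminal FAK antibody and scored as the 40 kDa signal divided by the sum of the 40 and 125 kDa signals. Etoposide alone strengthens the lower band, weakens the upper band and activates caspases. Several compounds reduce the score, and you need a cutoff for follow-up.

A cutoff chosen now could promote transcription inhibitors as protective hits and discard effective caspase blockers. The score assumes that the lower band is cut from the upper one. However, genotoxic stress can induce FRNK, a separately transcribed protein sharing FAK's C-terminus, while FAK independently declines. The ratio then combines two processes, and neither need measure apoptosis.

Validate the readout before ranking anything.

1. Run the decisive control by treating matched cells that lack full-length FAK because of an upstream exon disruption. Check that the allele spares FRNK. A 40 kDa band induced in those cells cannot come from FAK cleavage.
2. Treat your assay cells with etoposide plus QVD-OPh and verify caspase inhibition. FRNK will persist.
3. Measure FRNK's unique noncoding first exon by RT-PCR. Primers in the shared region cannot identify the transcript. Suppression by actinomycin D is also insufficient alone, because that drug can alter apoptosis.

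If these checks indicate FRNK, drop the ratio, report the bands separately, and rank the compounds by direct caspase and survival measurements. If the band instead requires both FAK and caspases, keep the score and set the cutoff from your controls.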